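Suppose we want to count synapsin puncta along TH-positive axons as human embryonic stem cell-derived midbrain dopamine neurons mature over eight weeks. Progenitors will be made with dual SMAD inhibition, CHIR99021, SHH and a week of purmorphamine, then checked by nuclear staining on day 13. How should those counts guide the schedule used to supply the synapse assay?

A marker percentage is positive nuclei divided by all nuclei, so it distinguishes schedules only if they change that share. In at least one human line, FOXA2, LMX1A and OTX2 are equally high after short or continued purmorphamine, whereas continuation raises day 13 EN1 markedly, to roughly half. It follows that abundant FOXA2 cannot tell us when to stop. The score must include the responsive marker:

Score = EN1/LMX1A double-positive nuclei ÷ all nuclei.

If EN1 is low, we therefore maintain 2 µM purmorphamine throughout patterning and choose the synapse assay's schedule by this score.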